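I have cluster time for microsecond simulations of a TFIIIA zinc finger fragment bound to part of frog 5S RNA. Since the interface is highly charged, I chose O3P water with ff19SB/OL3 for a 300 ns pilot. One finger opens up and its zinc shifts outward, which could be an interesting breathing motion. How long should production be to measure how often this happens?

Best answer: Longer runs might only measure a finger falling apart. That combination can disrupt proteins on your pilot's timescale, beginning at metal sites, loops and chain ends. Plot zinc-ligand distances and check whether the finger keeps its fold.

Then restrain or bond the zincs and restart with fixed charges, comparing ff14SB/OL3 plus SPC/E against ff19SB/OL3 plus OPC. Begin with about four 500 ns replicas each. Keep tracking protein-RNA and RNA tertiary contacts as you extend, since OPC can lose both later. Few complexes have been examined, so your own comparison matters.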